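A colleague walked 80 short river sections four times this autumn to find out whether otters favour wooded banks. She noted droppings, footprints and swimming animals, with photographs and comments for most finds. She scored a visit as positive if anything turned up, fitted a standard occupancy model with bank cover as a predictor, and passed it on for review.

Her scoring trusts everything, which tends to inflate occupancy. A glimpsed swimmer may be a mink, whereas wet, unmistakable otter droppings confirm current use. Dry droppings may predate the season, so she should grade each observation as ambiguous or unambiguous.

She should then refit with separate records for each sign s, using P(detection) = z·p_s + (1−z)·f_s. Here z is 1 for occupied sections and 0 otherwise, and p_s and f_s are that sign's true and false detection probabilities. Fixing f at zero for unambiguous observations confirms some sections, making both rates estimable.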